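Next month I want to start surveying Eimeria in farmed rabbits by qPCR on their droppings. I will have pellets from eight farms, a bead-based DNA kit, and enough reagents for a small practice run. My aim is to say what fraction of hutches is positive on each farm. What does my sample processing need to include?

Fecal inhibitors can make a positive read negative, so simply extracting and counting could mislead me. In cat feces on the Maelstrom 4800, a chloroform:methanol wash typically trims Cryptosporidium delays by three to four cycles, keeping positives but leaving some inhibition. For rabbits, that is something to test. I'll spike negatives throughout. Should they fall over three cycles behind water, I'll prepare 100 mg pairs, wash one in the hood with 1 mL of the 2:1 mixture, and extract its dried solids. Smaller delays, with known positives no later, will commit me to washing.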